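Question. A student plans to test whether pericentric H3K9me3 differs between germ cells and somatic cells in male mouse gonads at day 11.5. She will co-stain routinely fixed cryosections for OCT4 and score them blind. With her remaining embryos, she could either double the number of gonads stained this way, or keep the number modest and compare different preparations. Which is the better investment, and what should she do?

Model answer. Her comparison assumes that the mark is equally detectable in two cell types. If a preparation hides it in only one, the bias recurs in every specimen, and neither blinding nor replication exposes it.

Routinely fixed germ cells at this stage can look almost negative among normally stained somatic cells, for which altered epitope availability is the unproven explanation. More gonads would only make her more confident in a false loss.

She should compare preparations. Additional fixation preserves the signal, so she should post-fix washed sections for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, instead of relying on antigen retrieval. A slide given ten minutes at room temperature serves as the inadequately fixed comparison. She should then confirm any difference in nuclear spreads from fresh gonads, expecting H3K9me3 to be retained with some reduction.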